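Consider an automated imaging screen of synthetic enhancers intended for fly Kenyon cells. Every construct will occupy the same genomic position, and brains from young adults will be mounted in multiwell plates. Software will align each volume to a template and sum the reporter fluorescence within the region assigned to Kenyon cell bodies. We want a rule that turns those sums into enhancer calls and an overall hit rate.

A simple threshold would call every low sum an inactive enhancer, claiming more than the number contains. After background subtraction, the sum is S = N × r, where N is the number of target cells and r is their mean reporter signal. To infer that r is near zero from S being near zero, we need separate evidence about N. A template supplies only a location.

That evidence cannot be assumed, because reporter-negative lines of this kind can also lack the Kenyon cell marker Dachshund while sister lines work. We therefore add a Dachshund channel, stain negatives together with a positive line and the parental stock, and image the clusters completely. Labelling in other neurons must be present, or we restain.

Normal, marked cells with background S then support no detectable activity at this age. A region lacking both signals establishes neither N nor r, making an outcrossed or independent transformant worth a try. Set the software to return "inconclusive" for these lines, and calculate a conservative hit rate as active lines divided by all tested lines, unresolved ones included.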